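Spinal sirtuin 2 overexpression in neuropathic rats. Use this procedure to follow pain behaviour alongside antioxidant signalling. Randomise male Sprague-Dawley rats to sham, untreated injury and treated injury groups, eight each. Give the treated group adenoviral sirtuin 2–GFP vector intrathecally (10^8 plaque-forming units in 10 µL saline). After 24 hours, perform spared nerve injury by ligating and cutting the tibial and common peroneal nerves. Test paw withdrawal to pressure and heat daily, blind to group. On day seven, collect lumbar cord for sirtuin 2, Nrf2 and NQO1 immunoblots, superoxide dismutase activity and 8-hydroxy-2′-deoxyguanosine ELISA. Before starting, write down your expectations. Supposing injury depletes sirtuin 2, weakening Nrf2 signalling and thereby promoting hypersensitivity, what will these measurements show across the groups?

Adenoviral expression begins within a day or two and should persist through day seven, covering the development of hypersensitivity. Under the stated mechanism, replacing sirtuin 2 should preserve Nrf2 signalling, although incomplete transduction makes partial rescue likeliest.

The vector or GFP could itself inflame the cord or induce antioxidant genes. To reverse the prediction, that response would have to outweigh the rescue. After a single dose it is more likely to be modest beside the nerve injury, and inflammation would tend to increase pain and oxidative damage. It would therefore poorly mimic combined pain relief and reduced DNA oxidation, although a GFP-only vector group is needed to attribute the benefit firmly to sirtuin 2.

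Shams should remain near baseline. Untreated injured rats should develop lower pressure thresholds within days and shorter heat latencies, the heat change being less dependable in this model. Their cords should show less sirtuin 2, Nrf2, NQO1 and superoxide dismutase activity, with more 8-hydroxy-2′-deoxyguanosine. Treated rats should show restored or elevated sirtuin 2, with behaviour and the other markers shifted towards sham values. That pattern would support the hypothesis, while showing that relief requires Nrf2 would take its inhibition or knockdown.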